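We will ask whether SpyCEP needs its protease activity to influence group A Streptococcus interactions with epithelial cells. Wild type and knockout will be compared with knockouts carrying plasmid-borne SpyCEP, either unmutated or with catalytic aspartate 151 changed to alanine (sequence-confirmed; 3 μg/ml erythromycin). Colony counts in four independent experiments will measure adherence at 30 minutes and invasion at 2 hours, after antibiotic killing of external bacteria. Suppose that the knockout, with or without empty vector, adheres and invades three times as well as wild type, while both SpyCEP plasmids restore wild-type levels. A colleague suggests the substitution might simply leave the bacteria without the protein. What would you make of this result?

Colony counts report viable bacteria that remain attached or are sheltered from antibiotic, so they reveal SpyCEP only through its effects. The colleague's suggestion can be tested by asking what an absent protein would produce. The D151A strain would then be equivalent to the empty-vector knockout and would adhere and invade at three times the wild-type level. Instead, it is fully complemented. Instability would have confounded a failure to rescue, but it cannot explain a successful one.

Plasmid burden or erythromycin could lower counts and imitate rescue, but the empty-vector strain shares the backbone and selection and stays high. Residual proteolysis is also conceivable, although removing the catalytic aspartate of a subtilisin-like protease typically reduces activity by orders of magnitude, far more than extra plasmid copies would offset.

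The result therefore indicates that enough D151A protein is made to function, and that SpyCEP limits adherence and invasion in this assay without needing its protease activity. Because both measures change threefold, the invasion difference may simply follow from the difference in attachment.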